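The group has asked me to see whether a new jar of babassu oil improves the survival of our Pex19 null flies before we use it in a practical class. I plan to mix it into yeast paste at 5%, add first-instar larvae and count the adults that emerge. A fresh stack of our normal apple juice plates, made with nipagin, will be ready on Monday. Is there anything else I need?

The plates deserve a moment's thought, because nipagin can hide a dietary rescue in this mutant. That happens with synthetic C12:0 and C14:0 triacylglycerols. Were I feeding either, I would leave the antifungal out, since a negative result on normal agar would be misleading.

My jar holds natural babassu oil, though. Like coconut and palm kernel oils, it rescues Pex19 mutants with nipagin present. Monday's plates can therefore answer my question, and I have no reason to pour a second kind.

What I do need is a fair comparison. I will prepare paste from 42 g of yeast and 10 ml of tap water, and set up five plates of 25 larvae for each condition. Mutants will get plain paste, 5% babassu oil or 5% coconut oil as a positive control. Healthy larvae will get those diets as well, in case the new jar does harm. I will calculate survival plate by plate, noting the medium and any microbial growth.

I will go ahead on Monday with the normal plates.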